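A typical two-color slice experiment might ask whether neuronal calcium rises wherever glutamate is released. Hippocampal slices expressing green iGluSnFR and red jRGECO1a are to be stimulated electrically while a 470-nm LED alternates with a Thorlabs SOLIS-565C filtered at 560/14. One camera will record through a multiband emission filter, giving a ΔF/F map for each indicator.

The detail to notice is the LED model. Besides its main output, the SOLIS-565C has a peak near 425 nm that can penetrate a 560/14 filter. Treating the red frames as pure calcium signal overlooks this light, which could excite iGluSnFR and send green emission through the multiband filter. The practical size of the effect is unknown, but it would make the two maps resemble each other artificially.

As a low-cost safeguard, place a 450-nm longpass in the excitation path. Next, record an iGluSnFR-only slice and a matched unlabeled slice under both LEDs, using the experiment's powers and exposures. With all values blank-subtracted, calculate:

Green signal in red frames = control F565 × (experimental F470 / control F470).

When this is negligible beside the jRGECO1a signal, build the calcium map without unmixing. When it is not, repeat the control with and without the longpass. If the filter lowers the signal by more than its ordinary transmission loss, violet light is leaking and the filter should remain. If it does not, check the match of the blank, then look for direct excitation.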